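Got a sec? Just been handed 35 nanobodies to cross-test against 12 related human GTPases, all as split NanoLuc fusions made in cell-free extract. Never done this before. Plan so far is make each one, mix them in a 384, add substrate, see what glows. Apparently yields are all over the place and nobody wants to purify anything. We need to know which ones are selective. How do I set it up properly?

Your plan works if you equalize concentrations first, otherwise yield will masquerade as selectivity. Put SmBiT on the nanobodies and LgBiT on the GTPases. Measure GTPases with excess HiBiT peptide and nanobodies by dot blot against a shared tag, then dilute to match, keeping total extract constant.

Pilot a known pair to find dilutions below saturation. Mix 10 µL of each protein in white plates, incubate for an hour, add substrate and read after ten minutes. Duplicates fit on three plates, each with an irrelevant nanobody, an unrelated target and your positive control. Load the GTPases with GDP or a nonhydrolysable GTP analogue and include magnesium, since binding can depend on state.

Compare each nanobody across all 12 targets, then titrate promising ones against their best target and closest rivals. Look for at least tenfold separation in half-maximal concentration, because brightness also reflects tag geometry.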